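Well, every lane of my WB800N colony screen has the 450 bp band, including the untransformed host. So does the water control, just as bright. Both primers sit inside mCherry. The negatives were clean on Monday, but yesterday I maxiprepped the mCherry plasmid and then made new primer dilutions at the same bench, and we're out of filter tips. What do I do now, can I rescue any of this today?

You can probably rescue the screen today, but this gel can't be scored. The bright water control points to maxiprep plasmid in your reagents, most likely the new primer dilutions. Your colonies should be fine.

Discard those dilutions and any water or master mix opened there. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it ten minutes and rinse. Set up elsewhere with borrowed pipettes and, if anyone can spare a box, filter tips.

Your best bet is a different primer pair, since the mCherry stocks may have been contaminated too. For an integration, use one primer in the chromosome beyond the homology arm and a clean one in the insert, because the plasmid can't give that product. For a replicating plasmid, the contaminant is identical to your target, so you need clean reagents. Run water and host controls with fresh dilutions first, and reorder the primers if the band persists.

Then rescreen with 25 to 30 cycles, adding the positive control last, and trust it only if both negatives are blank.

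While that runs, check the colonies for red fluorescence beside untransformed WB800N, inducing for a few hours if needed. A clear signal identifies your clones without PCR, though dim ones may still be positive. Patch the candidates onto selective agar now so they're ready tomorrow.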